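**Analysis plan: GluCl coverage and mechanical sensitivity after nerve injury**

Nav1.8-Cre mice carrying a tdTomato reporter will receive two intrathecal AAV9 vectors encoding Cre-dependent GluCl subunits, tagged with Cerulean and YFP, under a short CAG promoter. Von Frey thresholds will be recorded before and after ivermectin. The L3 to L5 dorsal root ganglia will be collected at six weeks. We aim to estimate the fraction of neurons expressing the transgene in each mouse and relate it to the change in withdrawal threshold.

Coverage should be measured by amplified in situ hybridisation (RNAscope) for tag mRNA. With this delivery, protein per neuron can remain too low for immunostaining to distinguish expressing cells. The resulting counts would be sensitive to the cutoff and probably too small, weakening the behavioural correlation.

**Preparation.** The kit, eGFP probe and control probes will be in stock before any animal is culled. We will confirm that the probe matches both tags as encoded in our vectors. Cre-negative littermates will receive identical injections.

**Processing.** Fixed ganglia will be cryosectioned under RNase-free conditions, pretreated with hydrogen peroxide and protease, and hybridised at 40°C for two hours. Matched sections will undergo the same procedure with a negative-control probe, while a positive-control probe will verify RNA integrity. Amplification will be followed by development with a tyramide fluorophore distinct from tdTomato and by neuronal costaining.

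**Primary outcome.** Acquisition settings will be fixed. An analyst blind to behaviour will outline at least 300 neurons per mouse and measure their probe intensities, applying these definitions:

Threshold = negative-probe mean + 2 × negative-probe standard deviation.

Coverage = neurons above threshold ÷ all neurons scored.

Each mouse will contribute one coverage value to the correlation.

**Specificity.** Leak will be reported as coverage in the injected Cre-negative group, because tissue without vector cannot test Cre dependence. We will also report tdTomato overlap, check that positive somata are predominantly small to medium, and hybridise spinal cord sections to assess spread.

**Interpretation.** The outcome will be labelled as neurons containing mRNA for either subunit. The probe cannot tell the tags apart or demonstrate an assembled, functional channel.

**Role of antibodies.** Support for avoiding immunostaining is qualitative, and the extent of any undercount is unknown. Antibody counts will be used only if a pilot on injected ganglia shows clearly separable positives and agreement with hybridisation on adjacent sections.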